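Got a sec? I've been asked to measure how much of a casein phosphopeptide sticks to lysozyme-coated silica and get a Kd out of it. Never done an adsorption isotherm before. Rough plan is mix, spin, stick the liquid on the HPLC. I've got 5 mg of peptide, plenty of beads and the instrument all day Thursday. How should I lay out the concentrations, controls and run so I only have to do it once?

Your plan works. Fix the bead amount, vary the peptide, and use Thursday morning for a pilot, because the right bead dose matters most.

1. Make a 2 mg/mL stock and wash the beads into the same buffer, such as 10 mM HEPES with 25 mM NaCl, pH 7.4. Avoid phosphate, which competes, and calcium unless you're studying it.
2. Set up C18 at 214 nm with 50 µL injections and roughly 2 to 50% acetonitrile with 0.1% TFA, aiming for 12 minutes per cycle. Repeat a standard until areas stabilise, since phosphopeptides stick to steel. Run a blank after your top concentration, as acidic peptides can carry over into the next injection.
3. Pilot 20 and 200 µg/mL peptide against 1, 5 and 25 mg/mL beads. Choose a dose that removes about 20 to 80%, and compare 30 and 90 minutes to check equilibration.
4. Prepare eight twofold dilutions from 500 to about 4 µg/mL final, shifting the range if the pilot suggests it. Duplicate 250 µL mixtures in low-binding tubes use just 0.5 mg.
5. Include a no-bead tube at every level. These double as your calibration if low and high ones match fresh standards. Add a beads-only blank to reveal leached lysozyme, and bare silica with peptide if available.
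6. Rotate at constant temperature, spin, then transfer and respin the supernatants to protect the column.
7. Inject from low to high, with a check standard every ten injections. Allow six hours, and calculate the first replicate set as it finishes so you can add points.

If you see carryover that stronger washes don't clear, try adding 75 µg/mL protamine to all standards and separated supernatants, which may help through ion pairing. It may not suit your peptide, so check that the mixtures stay clear, the peaks separate and a following protamine-only blank shows no phosphopeptide.

Bound peptide per gram, q, is (control concentration minus free concentration) × volume / bead mass. Fit q = Qmax × C / (Kd + C) by nonlinear regression, where C is the measured free concentration. You want points on both sides of Kd, ideally reaching five to ten times it. Without a plateau, extend the range or report only the initial slope.

Report an apparent Kd in molar units, with the pH and salt concentration, since both strongly affect it.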